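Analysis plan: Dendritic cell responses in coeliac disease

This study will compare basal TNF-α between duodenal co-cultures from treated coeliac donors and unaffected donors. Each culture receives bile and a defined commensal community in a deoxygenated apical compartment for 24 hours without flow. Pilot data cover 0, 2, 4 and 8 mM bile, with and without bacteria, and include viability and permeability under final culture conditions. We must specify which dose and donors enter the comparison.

In such cultures, bile and commensals can each be destructive alone yet harmless together. Excluding doses or donors for failed single-component controls could therefore discard valid cultures and bias the TNF-α comparison.

Eligibility will depend on wells containing both. Their viability and permeability must match the same donor's hypoxic wells containing neither, within margins derived from replicates. We will compare groups at the shared passing dose nearest the physiological 4 mM. Single-component results will inform interpretation only. Because this protection is not established across donors, we will verify it in each and report failures by group.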